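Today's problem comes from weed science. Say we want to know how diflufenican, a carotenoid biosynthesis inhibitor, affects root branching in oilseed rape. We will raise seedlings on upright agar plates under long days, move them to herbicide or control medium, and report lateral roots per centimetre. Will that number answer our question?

Think about the history of the root you will be measuring. Its upper part formed before it met the herbicide, and its lower part formed during exposure. Those parts need not respond alike. In young Arabidopsis moved to fluridone under constant light, emerged laterals can become more numerous on the older part and scarcer on the younger. A total can hide that, and counting only the younger part misses the gain.

Does our crop do the same? We don't know. Diflufenican appears to raise overall density in Arabidopsis, but its effects by zone aren't established, and we have also changed species and light regime. A higher density here could be purely a matter of length.

Fortunately, preparing to find out takes minutes. As you move each seedling, controls included, mark where its tip lies. At scoring, count laterals and measure length above the mark, then below it. A count exceeding the control's above the mark is a real gain in emerged laterals, whereas a shortfall below may partly reflect less growth. Report both zones, and let those comparisons decide the direction.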